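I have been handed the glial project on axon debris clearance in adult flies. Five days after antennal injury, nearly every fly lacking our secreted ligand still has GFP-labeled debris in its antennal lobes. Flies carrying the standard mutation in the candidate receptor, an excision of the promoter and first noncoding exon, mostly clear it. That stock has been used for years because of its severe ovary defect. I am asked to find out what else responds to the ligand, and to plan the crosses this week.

Before I cross anything, what does this excision remove? Every coding exon is still there, so weak transcription could give glia enough receptor to clear most debris. The ovary defect doesn't settle it, since ovaries may need more protein or use another promoter.

A double mutant now would leave me guessing. A partial allele can be enhanced by genes in its own pathway as well as parallel ones.

So I will first blot injured adult brains beside wild type, checking which isoforms our antibody sees. Unless I can establish that the protein is absent, I will delete the coding region and verify protein loss. That line will also show me which faint bands are nonspecific.

Then I will score the deletion, the excision, the ligand null and wild type together, recording how many brains retain debris and how much. I also want a second axon marker and a rescue.

If the deletion matches the ligand null, the gap needs no second receptor, though binding remains unproven. If it stays milder, I will build double mutants with the deletion.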